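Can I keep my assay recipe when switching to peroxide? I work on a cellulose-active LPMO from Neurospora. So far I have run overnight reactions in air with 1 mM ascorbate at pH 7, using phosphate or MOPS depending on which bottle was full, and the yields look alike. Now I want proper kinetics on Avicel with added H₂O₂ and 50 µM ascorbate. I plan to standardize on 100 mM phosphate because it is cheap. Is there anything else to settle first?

Settle the buffer, because your overnight yields cannot clear it. In air, slow peroxide generation usually sets the pace, often a hundredfold below capacity. Phosphate can make copper reduction roughly ten times slower in certain LPMOs without that assay noticing.

Reduction is not limiting while k_red × [ascorbate] greatly exceeds v/n. Here k_red is the second-order reduction constant, v is turnover per enzyme, and n is cleavages per reduction, typically about twenty. Your plan raises v and cuts ascorbate twentyfold. Poorly accessible Avicel may also lower n by letting peroxide reoxidize the copper.

Make three comparisons between MOPS and phosphate, ideally including Bis-Tris, at identical pH and temperature.

For reduction, use anaerobic stopped-flow fluorescence if available. Plot the observed rate constant against ascorbate concentration, and take the slope as k_red.

For initial rate, measure early slopes with 50–100 µM H₂O₂ at several ascorbate and Avicel concentrations.

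For lifetime, which phosphate can also shorten, follow reactions to their plateau. If leftover peroxide disappears after you add more enzyme, the first portion was inactivated.

The evidence is narrow, so let your own protein decide.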